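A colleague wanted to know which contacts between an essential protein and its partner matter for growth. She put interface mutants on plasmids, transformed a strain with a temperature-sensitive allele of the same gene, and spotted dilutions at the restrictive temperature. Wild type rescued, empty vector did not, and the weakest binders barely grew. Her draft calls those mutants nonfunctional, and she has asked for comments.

Most people would first run a blot to show equal expression. That cannot secure the claim, because the heat-inactivated host protein may still occupy the partner. Wild type competes well against it, whereas a weak binder that would suffice alone can lose. Even "defective at this temperature" overstates the result.

I recommend repeating the test without the host protein:

1. Repress the chromosomal gene with a doxycycline-controlled promoter, or shuffle plasmids in a deletion strain.
2. Verify the loss with a blot that separates host and plasmid products.
3. Compare identical constructs in both hosts at the restrictive temperature.

If only weak binders recover, re-express the temperature-sensitive protein and see whether their growth falls again. Defects that survive removal belong to the mutants. If the protein assembles with itself, retest successful mutants too, since resident subunits may be propping them up.

Reports vary between labs, so she needs this check for her own protein. Meanwhile, the draft should say "complements poorly in the temperature-sensitive background, possibly through competition."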